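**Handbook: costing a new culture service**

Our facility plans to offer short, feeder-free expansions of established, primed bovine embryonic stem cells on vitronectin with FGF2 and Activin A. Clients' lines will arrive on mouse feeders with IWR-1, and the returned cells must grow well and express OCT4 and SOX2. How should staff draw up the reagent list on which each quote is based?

1. Treat IWR-1 as undecided. Cells that need it on feeders can keep both markers without it for four to five passages in this system.
2. Check each adapted line, because outcomes differ between labs. Compare zero and 2.5 µM IWR-1 over that period.
3. Repeat both conditions with 3 µM CHIR99021 to confirm that the inhibitor works. This WNT activator should erase the markers only without IWR-1.
4. Include IWR-1 in the quote if withdrawal alone reduces growth or either marker. Otherwise, omit it for expansions of the tested length.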